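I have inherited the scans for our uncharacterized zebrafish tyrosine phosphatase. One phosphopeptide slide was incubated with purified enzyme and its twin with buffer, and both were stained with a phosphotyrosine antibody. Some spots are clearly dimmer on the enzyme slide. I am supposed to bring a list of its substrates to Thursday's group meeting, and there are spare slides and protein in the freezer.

A dim spot only tells me that less antibody bound. Enzyme covering the phosphate would look the same, and even an inactive mutant can dim more spots than active enzyme. I need a slide with equally concentrated catalytic mutant to test dependence on catalysis, investigating shared hits because mutants can trap substrates. I'll also stain for retained enzyme and see whether stripping with urea before staining restores signal. Then I'll incubate soluble hits with enzyme and look for dephosphorylated product by HPLC. Thursday's list will be headed "candidates with reduced antibody signal."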